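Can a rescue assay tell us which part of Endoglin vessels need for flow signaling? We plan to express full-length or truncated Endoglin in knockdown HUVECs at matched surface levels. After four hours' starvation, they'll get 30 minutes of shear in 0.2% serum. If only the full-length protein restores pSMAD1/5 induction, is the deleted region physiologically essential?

**Top answer:** A rescue inherits the conditions of the defect it repairs, and yours is measured under deprivation. Machinery for capturing a resource can look vital when there is hardly any available. Here diluted serum provides very little BMP9/10, so you would probably be mapping what Endoglin needs to work at low ligand, then mislabeling it a general requirement.

Although knockdown dampens the half-hour response in 0.2% serum, in 20% there is no detectable early defect to rescue. By 24 hours in 20%, the phenotype is too much pSMAD1/5.

Center the mapping on unstarved cells in 20% serum. Compare control, knockdown and both constructs after 30 minutes and 24 hours of flow. Full-length Endoglin should bring the late excess down, so confirm that, then ask whether the truncated protein does too.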